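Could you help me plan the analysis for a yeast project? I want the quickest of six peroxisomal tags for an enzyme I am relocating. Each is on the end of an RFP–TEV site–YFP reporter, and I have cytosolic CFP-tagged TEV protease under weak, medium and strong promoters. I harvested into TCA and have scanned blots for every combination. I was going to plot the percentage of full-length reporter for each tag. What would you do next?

Put the live strains on a confocal before choosing. Your plot would treat every cut molecule as a failure to import, yet peroxisomes take in folded cargo with its partners, probably including bound TEV. Cutting would then continue inside living cells, which TCA cannot undo, and very different tags could give similar bands. RFP's location still records whether import came first.

Use CFP to match protease levels. Pick a promoter that leaves measurable RFP in both compartments, which may be the strongest for fast tags. Keep acquisition settings identical and avoid saturation.

Find peroxisomes in the YFP channel, subtract background, and calculate B as the ratio of mean peroxisomal to mean cytosolic RFP. Then calculate f = Bv/(Bv + 1 − v), taking v, the peroxisomal share of cell volume, as 0.0085 for glucose-grown yeast. Choose the tag with the highest f, treating the percentages as approximate.

RFP should be punctate without protease and diffuse without a tag. Protease entry has not been shown directly, so compare your full-length percentages with f to see whether the blots undercount.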